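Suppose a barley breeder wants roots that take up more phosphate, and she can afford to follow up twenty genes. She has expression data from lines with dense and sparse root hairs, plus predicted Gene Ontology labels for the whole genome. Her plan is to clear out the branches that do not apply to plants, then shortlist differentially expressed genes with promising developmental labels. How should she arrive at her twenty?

Clearing those branches could hide her best candidates. Epidermis development has been marked as never occurring in green plants, yet beneath it sits epidermal cell fate specification, which is curated for root genes.

So have her work from the bottom up. She takes every term with experimental support in any green plant and adds its ancestors. Wherever a taxon constraint objects, she reads the evidence and keeps real plant processes. Predictions outside that set move to the most specific allowed ancestor on each path, as hypotheses. Only then does she shortlist.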